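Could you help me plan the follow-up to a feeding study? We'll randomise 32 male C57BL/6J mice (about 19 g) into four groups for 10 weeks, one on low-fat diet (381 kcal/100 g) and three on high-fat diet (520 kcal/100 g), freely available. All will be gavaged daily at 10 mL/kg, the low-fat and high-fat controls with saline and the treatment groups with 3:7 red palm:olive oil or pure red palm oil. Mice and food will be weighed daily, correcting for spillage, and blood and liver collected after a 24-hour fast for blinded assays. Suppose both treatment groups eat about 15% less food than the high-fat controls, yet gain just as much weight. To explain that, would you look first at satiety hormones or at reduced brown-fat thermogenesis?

Before choosing a mechanism, I want to know whether these mice actually take in less energy, since the gavage is food too. A 25 g mouse receives 0.25 mL of oil daily. At about 0.91 g/mL and 9 kcal/g, that supplies roughly 2 kcal, while saline supplies none.

A high-fat control eats roughly 2.5 g daily, or 13 kcal. Eating 15% less removes about 2 kcal, almost exactly what the oil adds. The dose grows with the mouse, from about 1.6 kcal at 19 g to 2.5 kcal at 30 g, so the match should broadly hold throughout.

Could the bolus overwhelm absorption? Much of it would have to pass through to reopen the gap, and mice digest these oils efficiently, so I doubt that unless their stools are greasy.

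I would therefore pursue neither first. Equal gain on roughly equal calories needs no reduction in thermogenesis, and although satiety signals probably mediate the lower food intake, that is ordinary caloric compensation. I would recalculate daily intake as grams eaten times 5.2 kcal, plus millilitres of oil times 8.2 kcal, expecting similar totals. To test for anything specific to red palm oil, I would add a control gavaged with equal calories of a reference oil.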